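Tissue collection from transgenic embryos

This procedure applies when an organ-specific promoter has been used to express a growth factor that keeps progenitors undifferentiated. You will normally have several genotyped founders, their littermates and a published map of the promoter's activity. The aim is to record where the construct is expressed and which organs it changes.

1. Sample every lobe or subdivision of developmentally related, responsive organs, even those outside the map. The cargo may preserve cells with faint, fleeting promoter activity, making expression last. With Pdx1-driven FGF10, expect lung malformation in roughly half of founders, sometimes in just one lobe.
2. Assay each piece separately for transgene RNA against nontransgenic littermates, because normal appearance does not establish a negative.
3. Look for recurrence across founders and persistence of the promoter's endogenous protein. The mechanism is inferred, so each new construct needs testing.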